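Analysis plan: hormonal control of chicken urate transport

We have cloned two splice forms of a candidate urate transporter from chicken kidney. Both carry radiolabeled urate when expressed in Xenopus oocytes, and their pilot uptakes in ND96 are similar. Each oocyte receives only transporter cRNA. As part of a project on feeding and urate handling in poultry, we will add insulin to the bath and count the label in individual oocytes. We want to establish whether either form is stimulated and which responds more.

The primary comparison will use isotonic K⁺-free medium. Insulin must act through the oocyte's own receptor, and even the 2 mM K⁺ in ND96 can conceal a severalfold response or reverse the apparent order of two isoforms.

1. Oocytes will express the clones in ND96, then be rinsed into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. We will first verify that both forms work without external K⁺, since the design is otherwise unsuitable.
2. Insulin pretreatment (30 minutes, 50 nM to 1 μM) and uptake (60 minutes) will both take place in this medium at 25°C. We will shorten uptake if it is not linear after stimulation.
3. A parallel arm will remain in ND96. Each buffer will have its own untreated and water-injected groups.
4. After subtracting matched background, we will calculate S/B and S − B from basal uptake B and stimulated uptake S. Removing K⁺ can shift baselines unequally, so a larger fold change may simply reflect a lower starting point. Every ranking will state its buffer and measure.
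5. We will accept a negative result only if insulin raises phospho-Akt and phospho-ERK. OAT10 will be the responding control and URAT1 the nonresponding control, each preloaded with its counter-anion.
6. We will test PI3K dependence with 50 μM LY294002, which should remove nearly all stimulation. An inhibitor-only group will account for its lowering of basal uptake.

Conclusions will concern the capacity of urate uptake to respond. They will not extend to efflux, other substrates, or effect sizes and rankings in birds. Evidence that K⁺ removal acts solely through signaling is incomplete, so we will compare phospho-Akt and membrane voltage between buffers, bearing in mind that K⁺ might also affect the transporter directly.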